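Brown material can fill the guts of frog larvae that have been given no food and kept in apparently clean water. They may be swallowing microbes or debris, so growth attributed to yolk could partly reflect feeding. The general difficulty is that an environment can provide what the experimenter withholds, leaving the untreated group partly treated.

**Worked case**

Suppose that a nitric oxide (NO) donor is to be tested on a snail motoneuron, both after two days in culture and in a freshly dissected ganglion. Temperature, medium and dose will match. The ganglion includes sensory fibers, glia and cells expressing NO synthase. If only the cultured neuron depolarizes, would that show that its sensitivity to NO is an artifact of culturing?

The comparison treats both baselines as free of an input that one setting can furnish. Where such a supply exists, adding more understates the input's importance. The ganglion is the larvae's water, and locally made NO is the uninvited food. The neuron may be equally sensitive in both settings, and a real function would be discarded as an artifact.

The larvae illustrate only the hidden supply. A further fact about ganglia, known from one cell type, is that their NO can be enough to saturate the response, so that an effective dose does almost nothing. Before blaming culture or opposing synapses, shut down that production. Treat ganglia with 1 mM L-NAME and 100 µM 7-nitroindazole for one to two hours, and hold controls in vehicle for as long. Then give the original donor dose and compare voltage changes at fixed times. A depolarization that reappears only in the inhibited group indicates that the sensitivity was there all along.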